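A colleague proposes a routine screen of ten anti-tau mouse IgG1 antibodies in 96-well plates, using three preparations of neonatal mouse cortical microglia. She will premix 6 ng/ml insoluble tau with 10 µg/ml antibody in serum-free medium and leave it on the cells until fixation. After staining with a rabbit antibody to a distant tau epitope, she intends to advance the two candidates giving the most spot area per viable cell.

The culture and staining conditions are suitable, but the selection rule is liable to discard her most active antibodies. Microglia are removing tau at the same time as they acquire it, and under these conditions active IgG1 antibodies cut staining by roughly one-third to two-thirds. Loss of Fcγ receptor engagement can instead lift it to about double that seen without anti-tau antibody, although this has been established for only one antibody. Her rule would prefer that disabled antibody to its working form.

She should include a matched isotype control in all three preparations and calculate, within each, 100 × (isotype − candidate)/isotype. The report should describe this as net lowering of cellular tau staining, because the number cannot distinguish faster degradation from reduced entry.

Before selecting, she should also compare complexes with and without about 3 µg/ml anti-CD16/CD32, applied 1.5 hours in advance and again with the complexes. A rise under blockade confirms that the original rule points the wrong way. With that confirmed, she should advance the two candidates that lower staining furthest.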